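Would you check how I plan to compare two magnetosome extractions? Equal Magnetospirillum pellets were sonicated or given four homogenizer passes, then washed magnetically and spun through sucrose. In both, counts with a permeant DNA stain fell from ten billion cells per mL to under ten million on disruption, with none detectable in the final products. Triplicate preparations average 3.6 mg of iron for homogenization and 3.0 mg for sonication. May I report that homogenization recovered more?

Compare iron per gram of starting pellet directly, and put a confidence interval on the difference using your triplicates. Iron becomes misleading when unlysed cells accompany magnetosomes through purification, bringing trapped crystals and other cellular iron. At 90% lysis, that can add roughly 25–45%. Your counts show more than 99.9% lysis in both arms and no cells in either product, so carryover cannot explain a 20% gap. Total iron is a reasonable measure of magnetosome mass here. If the interval excludes zero, report that homogenization recovered more.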